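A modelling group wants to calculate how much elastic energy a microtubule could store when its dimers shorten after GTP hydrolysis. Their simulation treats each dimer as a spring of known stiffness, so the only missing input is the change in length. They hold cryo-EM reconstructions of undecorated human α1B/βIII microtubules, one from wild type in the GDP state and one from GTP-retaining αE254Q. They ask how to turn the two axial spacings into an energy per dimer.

A reconstructed spacing averages many contacts between dimers. In pure αE254Q, every longitudinal contact carries the same perturbation, which probably accumulates, explaining its hurried assembly and curved growth. Interrupting that repetition should help, so dilute Q to about 20% with 80% αE254N. Fix the exact proportion by matching wild-type elongation, then verify nucleation and persistence length separately.

Reconstruct this copolymer and take Δ = mixed rise − GDP rise. Expect about 1.7 Å, twice what Q alone gives. Since E = ½kΔ², the existing maps would make this mimic-based energy roughly fourfold smaller.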